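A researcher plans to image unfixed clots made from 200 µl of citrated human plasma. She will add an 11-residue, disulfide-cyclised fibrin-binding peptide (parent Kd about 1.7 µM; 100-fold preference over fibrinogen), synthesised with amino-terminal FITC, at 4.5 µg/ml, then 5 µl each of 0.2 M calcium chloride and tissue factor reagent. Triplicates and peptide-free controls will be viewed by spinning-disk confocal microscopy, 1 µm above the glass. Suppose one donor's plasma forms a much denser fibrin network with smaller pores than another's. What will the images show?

If these images misled you despite clean controls, the label would be the first suspect, because peptide-free clots reveal autofluorescence but cannot show what the conjugate binds. FITC would have to weaken binding drastically or redirect it. That is unlikely when it sits at the terminus, outside the disulfide-constrained binding loop. You have roughly 2 µM peptide against roughly 10 µM fibrin-derived sites, so most should bind. Even a tenfold loss of affinity would leave a substantial fraction concentrated in fibres. Fibrinogen binds weakly and is largely consumed, while nonspecific sticking to albumin would give haze without creating a branching mesh.

The other step I would question is recalcification. About 5 mM added calcium is low for nearly undiluted citrated plasma, so clotting may be slow unless the tissue factor reagent supplies more. Since both networks do form here, this mainly means letting them finish before imaging. The peptide is present throughout, so it need not penetrate the denser clot afterwards.

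You should see green fibrin fibres in both samples, with the denser donor's clot showing more closely packed fibres and smaller dark pores at the same height above the glass. Peptide-free controls should be essentially dark. Compare fibre density and pore size, since brightness also depends on how the limited peptide is shared among fibres.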